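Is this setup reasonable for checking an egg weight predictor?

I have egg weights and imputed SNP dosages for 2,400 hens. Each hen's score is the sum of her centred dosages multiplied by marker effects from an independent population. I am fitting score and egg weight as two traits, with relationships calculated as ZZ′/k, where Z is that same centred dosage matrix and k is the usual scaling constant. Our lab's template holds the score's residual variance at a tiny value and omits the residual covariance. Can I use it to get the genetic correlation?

Yes, use the template. That constraint causes trouble when relationships come from a recorded pedigree, because genotype and parentage errors make part of the score disagree with those relationships. Your score is Zb, for marker effects b, and your relationship matrix comes from the identical Z. Any imputation errors enter both, so the genetic term can represent the whole score by construction. Keep the tiny residual for numerical stability, estimate egg weight's residual normally, and report the genetic correlation with its standard error. It describes the genetic variation your markers capture.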